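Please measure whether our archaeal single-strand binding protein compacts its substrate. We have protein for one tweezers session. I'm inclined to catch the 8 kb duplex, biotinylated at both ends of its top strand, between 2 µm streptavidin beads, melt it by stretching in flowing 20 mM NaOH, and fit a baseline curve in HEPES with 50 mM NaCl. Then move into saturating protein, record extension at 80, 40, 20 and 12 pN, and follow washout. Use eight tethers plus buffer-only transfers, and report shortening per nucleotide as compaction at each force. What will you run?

With only one session, I want to be sure that any shortening comes from the protein. The NaOH that releases the bottom strand could also weaken the streptavidin attachments, but exposure is brief, and a failure there costs me a tether before it reaches protein. Both biotins are on the retained strand, so the geometry works. Leftover duplex could distort the extension, but the baseline curve should reveal it as a poor single-strand fit or a residual overstretching plateau.

Salt also lets bare DNA fold, so a protein that opens hairpins could lengthen the tether and hide its own compaction. At 50 mM NaCl, without magnesium and at 12 pN or more, I expect little folding to remain. That makes these forces a sensible range, and going lower would complicate the reference. Moving between channels can introduce drag or optical offsets, but the buffer-only transfers should capture most of that. Even 0.01 nm per nucleotide amounts to 80 nm here, well above any plausible contribution from protein coating the beads.

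Tension itself opposes wrapping and may dislodge protein, so little shortening at 80 pN would not contradict compaction at 12 pN. Saturation could likewise favour a crowded, less wrapped binding mode. I can't predict whether this protein has one, but the washout already gives me a chance to see it, as further shortening before recovery. Persistent shortening would be compatible with slow dissociation, and a null result would apply only to the forces and loading tested.

I'll run it as proposed, with eight tethers, each melted and given its own baseline, then measured in saturating protein at 80, 40, 20 and 12 pN and followed through washout. I'll report baseline minus protein-bound extension per nucleotide at each force, corrected for the buffer-only transfers, with uncertainty calculated across tethers.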